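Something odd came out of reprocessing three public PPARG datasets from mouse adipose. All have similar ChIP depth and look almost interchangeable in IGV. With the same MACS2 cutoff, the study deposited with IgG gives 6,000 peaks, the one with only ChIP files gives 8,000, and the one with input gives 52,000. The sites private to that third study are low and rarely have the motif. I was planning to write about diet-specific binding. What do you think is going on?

My best bet is that the controls are driving the difference. The same MACS2 cutoff means something different with each background model, so these counts aren't evidence of diet-specific binding. I'd consider three contributions, likeliest first.

1. The input sets a lower bar. Open chromatin comes down nonspecifically in most ChIPs, and even a matched input can underestimate that background and let small, motif-poor bumps pass. IgG can cancel them, and without a control MACS2 estimates background from the surrounding 10 kb of ChIP signal, which also suppresses many. The fix is to treat background identically across studies.

2. The controls differ in usable depth. MACS2 scales the larger library down by default, so a small or heavily duplicated IgG costs you peaks despite similar ChIP depth. Check the filtered tag counts in the peaks.xls headers, and set aside any very thin control.

3. The third input is poorly matched. Input from another preparation can miss the ChIP's shearing or GC bias. Check its metadata and coverage, and test a better match if one was deposited.

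The quickest test is to call all three without controls, using equal numbers of deduplicated reads and removing blacklisted regions. For single-end reads, use --nomodel with --extsize set to each library's insert size, since a short automatic estimate can also inflate counts. Rerun the third with its input at those same settings. If it stays near 52,000 with input and falls to around 8,000 without, you have your explanation. Then plot all three ChIPs and both controls over the private sites and their flanks. Similar bumps in every ChIP mean only the calling differed. If the bumps really are unique, antibody or fixation differences remain likelier than diet, given the missing motif.

For the comparison, build a common set of reproducible peaks from the no-control calls, using IDR where replicates exist and dropping sites with an obvious pileup in either control, and count reads within 200 bp of each summit in every sample. Plotting DR1 motif frequency against peak rank helps show where the convincing sites end.

To test diet, use DiffBind or DESeq2 on replicated diet groups within a study. If each study contributes only one diet, diet and laboratory are inseparable, and I'd write about the shared PPARG sites instead.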